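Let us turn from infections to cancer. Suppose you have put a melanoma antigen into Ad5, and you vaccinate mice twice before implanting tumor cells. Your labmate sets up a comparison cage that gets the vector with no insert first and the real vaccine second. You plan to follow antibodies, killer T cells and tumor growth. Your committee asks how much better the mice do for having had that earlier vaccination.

Ask yourselves what skipping that vaccination would really mean. The mouse would meet Ad5 for the first time at the second appointment. Your labmate's mice have already met it, and that usually dampens or shuts down antibody and CD8 responses to whatever it encodes. Beating those mice is too easy.

You need a group given buffer and then vaccine, with the same route, dose and calendar. Take mean log responses and subtract this group's from the twice-vaccinated group's. That answers your committee. Keep buffer-only animals, too, for baseline tumor growth.

Now subtract the buffer-first value from your labmate's group, and you have the effect of the vector itself. Do that separately for antibodies, T cells and tumor protection, with confidence intervals.

And use two-sided tests. Why? Occasionally antibodies climb, for example against an epitope displayed on the fiber protein, or against Friend virus antigens, which remains a puzzle. The literature is mixed, so go in expecting suppression, but find out whether your tumor model actually shows it.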